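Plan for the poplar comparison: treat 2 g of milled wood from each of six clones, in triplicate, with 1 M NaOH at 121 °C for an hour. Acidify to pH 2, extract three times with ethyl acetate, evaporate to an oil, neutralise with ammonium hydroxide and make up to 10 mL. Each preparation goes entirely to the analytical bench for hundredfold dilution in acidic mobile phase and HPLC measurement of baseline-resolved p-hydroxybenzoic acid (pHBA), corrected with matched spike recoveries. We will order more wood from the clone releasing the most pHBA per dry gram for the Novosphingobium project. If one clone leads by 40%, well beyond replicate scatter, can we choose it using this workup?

The sodium hydroxide cleaves p-hydroxybenzoate esters from lignin, but it also releases acetate from xylan, along with sugar degradation products and other phenolics. These would matter if they were counted as pHBA, which baseline resolution makes unlikely. Heating could destroy a little product or leave some esters intact, but pHBA is fairly stable in alkali, and the selection criterion is the amount released under one common treatment.

Acidification to pH 2 puts pHBA, with a pKa near 4.5, almost entirely in its extractable neutral form. It also precipitates lignin, which can trap product to an extent that varies between clones. Matched spike recoveries account for that loss, as they do for incomplete partitioning and transfer. The salt formed stays mainly in the water and, if anything, assists extraction.

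Ethyl acetate carries over acetic acid from the wood and can contribute more through its own hydrolysis. Evaporation retains the pHBA but may leave some of that acid in the oil, so ammonium hydroxide will produce a variable amount of ammonium acetate. In a Novosphingobium culture, this would be an extra source of carbon and nitrogen. Here, however, every preparation goes entirely to HPLC. Even 1 M ammonium acetate would fall to 10 mM on dilution, and the acetyl content of 2 g of wood implies considerably less. The acidic mobile phase reprotonates the pHBA, while residual solvent becomes too dilute to distort its peak.

The wood itself carries moisture, which reporting per dry gram removes from the comparison. A false 40% lead would therefore require a large, reproducible, clone-specific bias that escaped both the separation and the recovery correction, and none of these materials offers a plausible one.

Yes, the workup supports this choice with high confidence. Run it as planned and order more wood from the clone that leads by 40% in recovery-corrected pHBA released per dry gram.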